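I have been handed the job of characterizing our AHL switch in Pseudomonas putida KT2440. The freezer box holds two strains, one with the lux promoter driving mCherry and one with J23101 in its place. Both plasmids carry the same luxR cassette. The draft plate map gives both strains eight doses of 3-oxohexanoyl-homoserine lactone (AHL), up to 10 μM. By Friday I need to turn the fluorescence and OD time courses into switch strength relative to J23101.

My reference would contain both LuxR and AHL. In E. coli, that pair can repress J23101 without slowing growth, inflating ratios severalfold at high doses. The evidence is thin and may not transfer to Pseudomonas, so I should check.

I will calculate S = (dF/dt)/OD from background-subtracted readings during exponential growth, then divide every dose by the same S from reference wells given only solvent. The dosed reference wells become a diagnostic. If they drop, while AHL leaves J23101 without LuxR and another constitutive promoter with LuxR steady, the repression happens here too.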